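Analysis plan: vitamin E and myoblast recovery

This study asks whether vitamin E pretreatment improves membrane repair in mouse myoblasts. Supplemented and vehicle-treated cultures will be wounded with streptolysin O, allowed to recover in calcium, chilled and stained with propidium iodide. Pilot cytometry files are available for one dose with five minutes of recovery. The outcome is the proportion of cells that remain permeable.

Partly resealed cells stain only faintly, so a valley gate scores them as repaired. We will therefore fix the threshold at the live no-toxin peak's 99th percentile and report 100 × (P − P₀)/(100 − P₀), where P and P₀ are the percentages exceeding it with and without toxin. Because mild wounding and long recovery can conceal differences, the primary comparison will use one minute of repair across 50–300 ng/ml. Calcium-free samples will test for equal wounding. Evidence across laboratories is inconsistent, so we will inspect overlays for dim-peak shifts and verify by imaging.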